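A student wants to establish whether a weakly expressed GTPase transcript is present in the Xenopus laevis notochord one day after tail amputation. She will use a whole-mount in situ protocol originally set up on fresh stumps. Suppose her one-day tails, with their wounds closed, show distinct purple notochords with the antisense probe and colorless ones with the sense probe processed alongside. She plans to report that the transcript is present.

**1. When can a protocol set up on fresh stumps mislead?**

It can mislead when a healed or intact notochord is faint or blank and someone reads that as lost expression. Qualitative evidence from two weakly expressed genes shows that conditions sufficient for a fresh cut can miss transcripts after healing. A blank would call for comparing healed tails with tails recut after fixation, using sense controls.

**2. Which fact settles this student's case?**

Her healed notochords already stain with antisense and stay clear with sense. The worry concerns missing a transcript, and she has detected hers in the very samples she cares about. Whatever makes some healed notochords fade, it does not undo a specific positive signal. Her claim is also only about presence, so she needs no comparison of intensity between days.

**3. What should she do next?**

Recutting or extending digestion and development would add nothing to her answer. She should keep her protocol, photograph antisense and sense tails together, and report the transcript as present in the one-day notochord.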